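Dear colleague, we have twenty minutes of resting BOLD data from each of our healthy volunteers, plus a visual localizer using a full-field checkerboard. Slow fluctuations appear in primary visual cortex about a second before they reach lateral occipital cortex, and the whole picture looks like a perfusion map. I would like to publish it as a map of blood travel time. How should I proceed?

Report it as most likely reflecting local hemodynamic response timing. Arterial arrival differs by only about half a second, whereas responses differ by seconds. For each voxel, find the shift that best correlates it with the gray matter mean. Repeat for the checkerboard, referenced to the activated region's mean, then center and correlate the maps. Agreement shows that a synchronous trigger can produce your pattern. Individual network signals carry similar delays, so expect them to survive global signal regression. Findings vary between laboratories, so run this comparison before settling your wording.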